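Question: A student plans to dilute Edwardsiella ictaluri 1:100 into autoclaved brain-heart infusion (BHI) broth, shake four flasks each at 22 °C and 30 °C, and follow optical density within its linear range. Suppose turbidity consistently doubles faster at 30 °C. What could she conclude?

Model answer: The measurement depends on growth in a heat-sterilized medium, and such media can contain inhibitors that stop solitary cells while sparing crowds. On BHI agar, this species can form patches instead of colonies, probably through peroxide. Counting plates, including those against which selective agars are judged, therefore receive 100 U/mL bovine liver catalase.

That failure arises when isolated cells must found colonies on agar. Here a large inoculum grows in BHI broth, where the organism is known to do well, and no reading involves a plate. Ordinary broth is appropriate. She can conclude that, in this medium, her strain gains biomass faster at 30 °C than at 22 °C.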